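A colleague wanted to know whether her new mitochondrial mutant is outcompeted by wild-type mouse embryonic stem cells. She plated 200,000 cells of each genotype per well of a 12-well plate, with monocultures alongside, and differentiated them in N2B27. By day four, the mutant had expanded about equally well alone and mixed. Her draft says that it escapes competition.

The conclusion is premature, because these wells were crowded enough to hide elimination. Defective cells survive through ATF4, a stress response effector induced by amino acid shortage. Wild-type neighbours appear to increase their uptake of L-proline, which represses ATF4 and kills them. A dense culture probably runs out of proline, switching competition off.

She should repeat with 40,000 cells of each genotype per well, about 20,000 total cells/cm², and also try half and double that. Monocultures need the same total density. Every well should receive a fixed volume of medium with about 0.2 mM proline, replaced daily. Excess proline is no shortcut, as it kills cells in monoculture too.

On days three and four, she should divide mutant counts by the number seeded, then calculate elimination as 1 − (coculture expansion / monoculture expansion). The right density gives the most elimination with healthy monocultures.

Evidence for the density effect is narrow and results differ between labs, so she should include her original density to check it in this line.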